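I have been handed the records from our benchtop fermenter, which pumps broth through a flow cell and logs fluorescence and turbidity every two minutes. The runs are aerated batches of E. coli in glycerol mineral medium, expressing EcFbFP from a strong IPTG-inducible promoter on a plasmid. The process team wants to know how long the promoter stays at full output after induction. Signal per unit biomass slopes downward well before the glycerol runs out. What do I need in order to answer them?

Fluorescence per biomass is a balance between the making of fluorescent protein and its removal by growth and breakdown. A steady promoter gives a flat line in balanced growth only if the reporter behaves. Strongly expressed EcFbFP can drift downward in minimal medium, especially on glycerol, while transcription holds steady. Degradation is partly responsible, and a shortage of flavin mononucleotide is an unproven second cause. This happens inside the cells, so our flow cell is as exposed as any plate reader. I can't date a shutdown from these logs.

1. Above all, I need two new constructs: iLOV as the working reporter and YFP as its benchmark, with promoter, vector and host unchanged. Putting a degradation tag on EcFbFP won't rescue it.

2. I'll run both in our glycerol medium at several IPTG levels between 0.01 and 10 mM, well aerated because YFP needs oxygen.

3. I'll read the flavin reporters at 450 nm excitation and 495 nm emission, convert turbidity to OD, and calculate c as fluorescence/OD minus that ratio for nonexpressing cells. iLOV is dim, so the blank matters.

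4. For each run, I'll fit the growth rate μ where ln(OD) is linear. Slower growth flags burden, though normal growth doesn't clear EcFbFP.

5. In that window I'll fit the slope s of ln(c) against time. Net production per biomass is c(μ + s). A slope near zero means steady state, one near −μ means no net production, and anything steeper requires loss beyond dilution.

6. I'll report a promoter trend only if YFP shares it. Otherwise, I'll run Western blots on equal biomass from three exponential-phase times. Fading bands suggest degradation or reduced synthesis, while steady bands with fading fluorescence suggest incomplete flavin loading. Then I'll use a reporter or conditions that give matching profiles.

The evidence for all this covers one strain over about one doubling, so my benchmark should span our whole induction period.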